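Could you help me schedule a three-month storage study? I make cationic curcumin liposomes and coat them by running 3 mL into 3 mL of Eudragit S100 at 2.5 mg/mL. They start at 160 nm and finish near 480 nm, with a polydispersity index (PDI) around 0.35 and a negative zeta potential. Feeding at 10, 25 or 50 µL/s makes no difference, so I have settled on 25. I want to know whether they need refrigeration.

Try a much faster addition before putting anything into storage. Your particles have tripled in diameter, so they may be aggregated on day zero. Even your quickest feed lasts a minute (3000 µL divided by 50 µL/s), probably long enough for coated, negative vesicles to capture incoming positive ones. Your three settings could share that problem.

Make replicate batches at your present rate, at 250 µL/s and with one rapid syringe push, always into polymer stirring at 1000 rpm. Adopt whichever reliably gives the lowest size and PDI. Rate can be dismissed only if the push also fails to help. The evidence comes from a single formulation, so I cannot predict your gain.

If they stay large, stir harder, dilute the liposomes or raise their charge, and try S100 both below and above 2.5 mg/mL, changing one thing at a time. Look for clusters by electron microscopy, which your negative zeta reading cannot exclude.

Then split three fresh batches between 4 and 25 °C, and measure size, PDI and curcumin retention at weeks 0, 1, 4, 8 and 13.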